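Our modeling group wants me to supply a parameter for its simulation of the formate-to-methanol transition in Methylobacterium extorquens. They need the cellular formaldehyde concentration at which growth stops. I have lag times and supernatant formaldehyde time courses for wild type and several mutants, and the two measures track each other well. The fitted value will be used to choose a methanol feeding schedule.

I must measure formaldehyde inside the cells before fitting anything. A mutant may lag and release severalfold more while its internal pool and survival match wild type. Fitting its supernatant values would turn possible carbon loss into a false toxicity threshold, and the feeding schedule would inherit the error.

I'll rerun the switches at OD600 0.2 to get usable pellets, holding lanthanides constant. At two-hour intervals I'll take colony counts and harvest 5 mL, keeping the medium for formaldehyde and formate measurements. After bead-beating the drained pellets in a little cold buffer, I'll treat 50 µL of clarified lysate with 50 µL of 34 mM Purpald for 20 minutes, add periodate, and compare with standards at 550 nm. The model needs that concentration times resuspension volume, divided by the combined volume of harvested cells.

Strains with internal excess and falling viability can inform a toxicity term. Healthy strains that merely release more suggest a separate loss term. The evidence is correlational and may support no single cutoff, so I'll test any resulting schedule in culture.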